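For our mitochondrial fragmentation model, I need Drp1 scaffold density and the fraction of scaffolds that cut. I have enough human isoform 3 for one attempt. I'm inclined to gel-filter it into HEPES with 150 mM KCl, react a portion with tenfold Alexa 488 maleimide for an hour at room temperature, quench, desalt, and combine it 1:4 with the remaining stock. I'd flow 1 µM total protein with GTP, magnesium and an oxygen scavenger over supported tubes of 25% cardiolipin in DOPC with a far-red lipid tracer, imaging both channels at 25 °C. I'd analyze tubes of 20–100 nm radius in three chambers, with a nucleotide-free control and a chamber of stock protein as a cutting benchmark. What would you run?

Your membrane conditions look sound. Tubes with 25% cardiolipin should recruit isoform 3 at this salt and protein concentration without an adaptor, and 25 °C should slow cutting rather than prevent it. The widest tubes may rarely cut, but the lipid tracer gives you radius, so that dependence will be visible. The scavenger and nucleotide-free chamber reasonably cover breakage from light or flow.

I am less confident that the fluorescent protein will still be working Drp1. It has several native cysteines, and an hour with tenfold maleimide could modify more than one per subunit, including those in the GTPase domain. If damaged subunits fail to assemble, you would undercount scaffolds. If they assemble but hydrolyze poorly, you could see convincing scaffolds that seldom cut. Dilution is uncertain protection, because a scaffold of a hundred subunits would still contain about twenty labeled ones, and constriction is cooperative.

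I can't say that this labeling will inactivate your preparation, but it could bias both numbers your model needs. Suppose the mixture cuts as well as your benchmark. Which protein would have done that cutting? Four-fifths of it is untouched stock, which could sever tubes while the labeled fraction contributes nothing and marks the working scaffolds poorly. Agreement would therefore not validate your counts, and further dilution would only make damage harder to see. The probe has to show activity on its own.

I would keep the stock unmixed and label a small aliquot gently, with about twofold dye briefly on ice. Labeling outcomes can vary between labs, and a low dye ratio guarantees nothing, so this aliquot must pass two tests. First, measure phosphate release at 1 µM protein with and without cardiolipin liposomes, requiring rates and lipid stimulation close to those of stock. Second, apply it alone to tubes, wash, and confirm binding.

Only then mix it 1:4 and run your chambers, comparing cutting at matched radii. If it fails either test, switch to another label, such as an mEGFP fusion, and qualify that the same way.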